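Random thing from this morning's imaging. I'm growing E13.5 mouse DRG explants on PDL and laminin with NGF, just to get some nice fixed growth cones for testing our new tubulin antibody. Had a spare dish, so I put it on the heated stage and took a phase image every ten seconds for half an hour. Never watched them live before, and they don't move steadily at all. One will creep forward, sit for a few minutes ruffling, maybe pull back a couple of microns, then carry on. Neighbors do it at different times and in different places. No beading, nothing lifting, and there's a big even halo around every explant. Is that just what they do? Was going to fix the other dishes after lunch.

Yes, that's just what they do. Growth cones advance in bursts, pause, ruffle, pull back a little and set off again, as the balance shifts between actin assembly, retrograde flow and grip on the laminin. Pauses of a few minutes and retractions of a couple of microns are entirely ordinary. Neighbors doing it independently, with no beading and a big even halo, is what a healthy culture looks like, so go ahead and fix after lunch.

For tubulin, the main thing is to keep them warm until they're fixed, because microtubules depolymerize in the cold and growth cones collapse easily. Skip the PBS rinse and gently add an equal volume of 37°C 8% PFA with 8% sucrose in PBS or PHEM straight into the medium at the edge of the dish, giving 4% of each. Leave for 15 to 20 minutes, then wash gently without letting the surface dry. If you only have 4% PFA, remove most of the medium and add that warm instead. Permeabilize in 0.1% Triton for five minutes before blocking.

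Add phalloidin with the secondary if you have some, since it outlines the growth cone, and image at the edge of the halo where the axons are well separated. You should see bright bundled microtubules in the shaft that splay out in the central domain, with a few reaching toward the filopodia. Expect a mix of shapes, since paused growth cones tend to be broader and sometimes contain looped microtubules. Those big ones will probably give you the best pictures for judging the antibody.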